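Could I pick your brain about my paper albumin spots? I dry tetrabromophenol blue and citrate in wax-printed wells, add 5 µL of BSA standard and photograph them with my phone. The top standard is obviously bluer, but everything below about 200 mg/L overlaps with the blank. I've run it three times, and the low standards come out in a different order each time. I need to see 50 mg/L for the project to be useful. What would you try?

Low standards that swap order suggest that lighting and well-to-well variation are swamping a small signal. 50 mg/L is near this dye's practical limit, so you'll probably need both less noise and more signal.

First, photograph one card, rotate it 180° and repeat. If the ranking changes, start with imaging. If it stays with the wells, start with their preparation.

1. Fix the imaging. Use a box with diffuse light, lock exposure and white balance, and read at a fixed time, say five minutes. Measure mean red intensity over each whole well, divided by its value before adding sample.
2. Make the wells uniform. Ethanolic dye can creep into wax, so check for leaks, or dip and dry a sheet and punch discs. Run four replicates in scattered positions.
3. Tune the buffer. The usual dipstick pH of 3 can be too acidic on filter paper and flatten the response. Try 100 to 250 mM citrate at pH 3, 4 and 5, dried separately from the dye. Expect the best near pH 4, but keep whichever best separates 0 from 100 mg/L, even if its blank is greenish.
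4. Load more protein. Try four 5 µL additions, drying between them and treating blanks identically.

You're there when 50 mg/L sits at least three standard deviations above ten blanks. Failing that, wick 50 to 100 µL through a small spot into an absorbent pad, watching for dye washout, or use liquid Bradford reagent if you don't need albumin selectivity.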